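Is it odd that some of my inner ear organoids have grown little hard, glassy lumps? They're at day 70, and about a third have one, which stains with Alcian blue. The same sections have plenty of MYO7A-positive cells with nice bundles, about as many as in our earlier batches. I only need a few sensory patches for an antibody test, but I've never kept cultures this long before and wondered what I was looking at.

No, that's almost certainly cartilage, a common by-product in older inner ear organoids. The mesenchyme that develops alongside the otic tissue can form glassy nodules whose matrix stains with Alcian blue. With your usual numbers of hair cells, these cultures are fine for an antibody test.

- Fix them now, since longer culture is likely to add more cartilage.
- Choose lump-free organoids for easier sectioning, or trim the lumps off if they're clear of the sensory vesicles.
- Use sections next to your MYO7A-positive ones, and co-stain with MYO7A or phalloidin to locate the patches.
- Include a secondary-only control, because cartilage can give background that resembles real signal.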